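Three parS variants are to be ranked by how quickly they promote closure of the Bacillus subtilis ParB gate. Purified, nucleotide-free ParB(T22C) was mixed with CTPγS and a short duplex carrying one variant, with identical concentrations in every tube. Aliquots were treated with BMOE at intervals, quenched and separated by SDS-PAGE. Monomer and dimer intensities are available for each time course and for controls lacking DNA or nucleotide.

A dimer band arises when two gate cysteines are close enough for BMOE to join them. This becomes misleading when the band is used to infer chromosome association in cells, where hydrolysis apparently leaves much localized ParB open and hydrolysis mutants close largely without parS. Here the quantity wanted is closure itself, and the purified protein has CTPγS, which is hydrolysed very slowly. The usual dimer analysis applies.

1. Stain intensity is proportional to protein mass within the linear range. The cross-linked fraction is therefore f = D/(D + M), where D and M are the background-subtracted dimer and monomer intensities.

2. Let c be the fraction of clamps that are closed. If closed clamps cross-link with probability e and open ones with probability b, then f = ec + b(1 − c). The control without nucleotide estimates b.

3. With little reopening, closed clamps accumulate. If open clamps close at an apparent rate k, then dc/dt = k(1 − c). Starting from open protein gives c = 1 − exp(−kt).

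4. Substitution gives f(t) = b + (e − b)[1 − exp(−kt)]. Fit this to each time course, sharing e because the protein and chemistry are identical. At least one reaction must reach its plateau to determine e.

5. Closure can also occur slowly without parS. Fit the control without DNA to obtain k0, and take k − k0 as the rate attributable to each duplex.

6. The model assumes a single exponential and a cross-linking step that is brief compared with closure. Inspect the residuals, and report only a lower bound on k if the first sample has already reached the plateau.

Rank the variants by k − k0, with uncertainty estimated from independent reactions. The ranking describes how well each duplex promotes closure at the concentrations used.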